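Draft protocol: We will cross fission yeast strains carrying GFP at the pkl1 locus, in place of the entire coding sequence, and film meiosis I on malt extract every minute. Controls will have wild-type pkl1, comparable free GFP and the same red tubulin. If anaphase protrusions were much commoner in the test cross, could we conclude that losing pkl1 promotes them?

Comments: GFP at a motor's locus raises the question of whether a label is impairing its carrier. Even a small tag can silence an otherwise active protein fragment, possibly by upsetting its folding. And Pkl1-3×GFP itself produces meiosis I protrusions despite normal growth and spore counts.

Such interference requires a motor with a label attached, however. Your test cells make no Pkl1, and your controls make the native protein. The conclusion would stand, so proceed as drafted.

1. Film both crosses under identical conditions through spindle breakdown.
2. Score protrusions directly, since pole-to-pole length misses them.
3. Report any excess as the deletion's phenotype.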